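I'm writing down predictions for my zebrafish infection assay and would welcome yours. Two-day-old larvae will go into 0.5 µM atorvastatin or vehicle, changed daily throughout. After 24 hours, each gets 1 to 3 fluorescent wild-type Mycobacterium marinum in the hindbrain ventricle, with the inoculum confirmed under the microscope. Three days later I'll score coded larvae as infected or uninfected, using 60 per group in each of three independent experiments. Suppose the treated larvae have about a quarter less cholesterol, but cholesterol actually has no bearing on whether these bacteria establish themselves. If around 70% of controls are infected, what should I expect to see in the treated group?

I'd write down about 70% infected, or roughly 42 of 60 treated larvae, much like the controls.

If cholesterol has no bearing on establishment, the drug would need another route to change that number. Could it act directly on the bacteria? With only one to three cells injected, even modest killing would count. But mycobacteria make their isoprenoids through the MEP pathway, which does not use the enzyme that statins target, and direct antibacterial effects generally require concentrations far above 0.5 µM. I'd let that go.

The host is the more plausible route, since the mevalonate pathway also supplies ubiquinone and the prenyl groups that macrophage signalling proteins need. Those branches tend to be preserved better than sterol synthesis under partial inhibition, though, and you are starting at two days, when macrophages and the circulation are already working. Your endpoint is also all or nothing. Somewhat slower recruitment or bacterial growth would still leave a larva infected, so the drug would have to change how often the founding bacteria are eliminated or remain undetectable. That is possible, but I wouldn't predict a large shift in otherwise healthy larvae. It does mean that a real drop would need cholesterol add-back before you attributed it to cholesterol.

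Then there is chance. Whether a larva gets one bacterium or three will affect its odds, but both groups share that variation. With 60 larvae, the standard error is about 6 percentage points, so anything from roughly 35 to 49 infected would be ordinary in one experiment. Across 180 per group, the two arms should usually fall within about 10 points of each other. I'd analyze them with experiment as a block, since clutches can differ.

Expect around 126 of 180 treated larvae to be infected, with no reliable difference from vehicle.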